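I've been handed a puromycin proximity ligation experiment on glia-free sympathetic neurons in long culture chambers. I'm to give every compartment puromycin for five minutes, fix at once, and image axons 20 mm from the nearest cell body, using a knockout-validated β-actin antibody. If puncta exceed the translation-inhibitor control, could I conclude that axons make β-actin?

Antibody specificity is the obvious worry, but the knockout validation covers that.

What makes me pause is inferring a birthplace from a tag that stays on its product. Products move, and their destinations get credit for making them. In roots, some of a fluorescent reporter slips into neighbouring cells, which then seem to express it.

Here the exporter would be the cell body. Labelling cortical cell bodies alone can give axonal puncta across 750-µm grooves within 15 minutes, possibly through fast transport. But export needs enough time for the journey. Even at a generous 5 µm/s, my pulse allows 1.5 mm. Reaching my fields would take nearly 70 µm/s, far beyond any axonal transport.

So I'll label all compartments as planned, fix promptly, and count puncta per axonal area. An excess over the inhibitor control would support β-actin synthesis in the distal axon.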